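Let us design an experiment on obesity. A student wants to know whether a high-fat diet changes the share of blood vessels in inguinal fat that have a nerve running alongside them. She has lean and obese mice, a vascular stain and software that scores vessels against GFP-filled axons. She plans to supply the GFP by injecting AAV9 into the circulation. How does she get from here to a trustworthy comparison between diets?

Her answer depends on which axons turn green, because a vessel with an unlabelled nerve will be scored as having none. So the promoter is her biggest decision.

She will be tempted by hSyn1, since it keeps fat cells dark and most local nerves make synapsin. But with systemic AAV9, that fragment can miss both the tyrosine hydroxylase, or TH, axons and the CGRP axons. Nobody is sure why, and anti-GFP staining doesn't solve it. She could lose the very fibres that respond to diet.

First, then, she should choose EF1α. It labels both classes across the depot. CAG does too, but most of its signal comes from adipocytes.

Second, she injects 1e12 vector genomes retro-orbitally into each pilot mouse and waits four weeks. Saline-injected animals will show her the autofluorescence.

Third, she stains whole mounts for GFP, TH and CGRP, and works with segments clear of labelled cells. Remember that TH does not prove a fibre is sympathetic, as some sensory neurons supplying fat make it too.

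Fourth, she calculates coverage by dividing the GFP-positive amount of each class by its total immunostained amount. She does this in bundles, around vessels and in the parenchyma, for both diets. Please don't skip this. The promoter ranking is only qualitative, and labs disagree about it. If a class is missing, she reconsiders the promoter or tries another capsid, such as PHP.S.

Fifth, if she wants sensory fibres alone, she keeps the ubiquitous promoter and uses a Cre-dependent reporter in Nav1.8-Cre mice. About 3e11 vector genomes of PHP.S injected into the depot limits spread, though she should count on only about a third of the targeted axonal area. She includes Cre-negative controls and inspects adipocytes for leak.

Finally, she scores her vessels, provided coverage is comparable between diets. Otherwise, a difference in labelling could pass for a difference in innervation.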